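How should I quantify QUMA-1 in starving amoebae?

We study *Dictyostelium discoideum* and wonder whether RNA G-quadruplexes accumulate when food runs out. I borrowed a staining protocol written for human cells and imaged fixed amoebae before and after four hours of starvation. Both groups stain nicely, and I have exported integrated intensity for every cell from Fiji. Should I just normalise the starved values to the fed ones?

Find out what the dye is binding before you normalise. QUMA-1's preference for RNA in human cells may not transfer to yours. In fixed *Plasmodium falciparum*, much of the signal appears to be nuclear DNA, possibly because quadruplexes are scarce in its guanine-poor RNA. *Dictyostelium* also has a very A/T-rich genome, so whole-cell totals could exaggerate its RNA signal. The parasite evidence is thin, and extending it to amoebae is an inference you should check.

Give fixed, permeabilised cells from both conditions one hour at 37°C in DNase (about 0.12 U/µl), RNases A and T1, the combination, or plain buffer. Follow with 1 µM QUMA-1 and DAPI, which marks nuclei and verifies DNA removal. Image unstained cells too.

For nucleus and cytoplasm separately, work out (buffer-only − digested)/(buffer-only − unstained) as a rough sensitive fraction for each enzyme. Anything left after the combination may be nonspecific or incompletely digested.

Then compare fed and starved cells using the RNase-sensitive, DNase-resistant signal. Otherwise, a shift in DNA content could pass for a change in RNA quadruplexes.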